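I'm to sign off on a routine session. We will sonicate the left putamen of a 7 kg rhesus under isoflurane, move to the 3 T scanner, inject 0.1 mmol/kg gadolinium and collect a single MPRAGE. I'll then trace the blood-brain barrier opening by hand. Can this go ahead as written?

I would be drawing a faint addition on an image built to show something else. Strong background differences can bury a small change, and tracer still in transit can look like tracer delivered.

Here the background is MPRAGE's gray-white contrast. Enhancing putamen could blend into its surroundings, and I'd draw too small an opening. FLASH would flatten that contrast, but gadolinium is still circulating, so I might then trace bright vessels and draw too large a one.

I need dark blood as well as a quiet background. I'll move the MPRAGE before injection, for registration, and outline on T1-SPACE, a 3D variable-flip-angle turbo spin echo in which flowing blood loses signal. I'll use TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels. Other labs' results are mixed, so I'll compare it with a post-contrast gradient echo in early sessions, and confirm that large vessels are dark and the right putamen lacks similar foci.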